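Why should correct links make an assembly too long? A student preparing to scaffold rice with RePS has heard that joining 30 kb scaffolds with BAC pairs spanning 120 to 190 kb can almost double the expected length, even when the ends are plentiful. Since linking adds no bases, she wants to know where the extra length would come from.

Join near neighbors first, and save the BAC pairs for afterward. Each pair reaches four to six scaffolds along, and the bypassed scaffolds probably form interleaved chains, so that sequence in one is counted again as gaps in another. The program's handling of long gaps may also play a part. A close, collinear relative's draft supplies the shorter links: join scaffolds that anchor uniquely and consecutively on it, with at least two supporting observations, borrowing order, orientation and approximate spacing but never bases. Take this route unless BAC-only linking shows normal span, most sequence placed and consistent local order.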